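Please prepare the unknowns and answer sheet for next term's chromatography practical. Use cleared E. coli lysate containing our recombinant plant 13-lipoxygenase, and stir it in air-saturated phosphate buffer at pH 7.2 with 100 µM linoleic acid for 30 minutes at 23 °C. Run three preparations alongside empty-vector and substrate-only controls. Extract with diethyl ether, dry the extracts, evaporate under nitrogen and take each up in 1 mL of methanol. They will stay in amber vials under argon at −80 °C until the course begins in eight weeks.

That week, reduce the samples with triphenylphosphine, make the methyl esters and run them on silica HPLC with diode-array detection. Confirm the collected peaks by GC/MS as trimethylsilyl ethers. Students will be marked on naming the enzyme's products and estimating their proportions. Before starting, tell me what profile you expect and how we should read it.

I expect one dominant product, the 13-hydroperoxide of linoleic acid, which the students will see as methyl 13-hydroxy-9Z,11E-octadecadienoate. My first question is whether oxygen could run out, since a starved lipoxygenase can release radicals and give oxodienes and scrambled isomers. Air-saturated buffer at 23 °C holds about 260 µM oxygen, and 100 µM substrate needs at most 100 µM, with stirring supplying more. At millimolar substrate I would worry, but here the margin is comfortable, even allowing for some consumption by the cleared lysate.

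Could the product change once the substrate is gone? E. coli lacks the plant enzymes that cleave or rearrange these hydroperoxides, and any reduction by the lysate gives the same alcohol that triphenylphosphine will. Eight weeks as unreduced hydroperoxide gives me brief pause, but dilute methanol solutions under argon, dark and at −80 °C, should keep well. I see little to gain from reducing them early.

I am less sure of the exact proportions, because some 13-lipoxygenases make more 9-isomer near neutral pH. That would be a real property of the preparation, so the key must follow the measured values. Autoxidation would instead give roughly equal 9- and 13-isomers, including trans,trans forms, and would show in the controls. The isomers all absorb near 234 nm with similar strength, making peak areas a fair estimate of proportions. Silica cannot separate enantiomers, so I cannot require an S assignment.

I will prepare and store everything as written. The answer sheet will anticipate mostly 13-hydroxy ester, probably 80–95%, with a smaller, later 9-hydroxy peak and traces of trans,trans isomers. Both trimethylsilyl derivatives have a molecular ion at m/z 382, with 311 favored for the 13-isomer and 225 for the 9-isomer. Full marks will go to naming the parent hydroperoxides found above control levels and estimating proportions close to the mean of our three preparations.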